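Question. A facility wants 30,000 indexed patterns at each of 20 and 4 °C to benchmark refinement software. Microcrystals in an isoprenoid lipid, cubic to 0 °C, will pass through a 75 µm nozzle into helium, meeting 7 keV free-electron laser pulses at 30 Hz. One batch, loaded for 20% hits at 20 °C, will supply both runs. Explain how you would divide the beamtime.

Model answer. The sample is measured after leaving its container, under two different conditions. An unsupported material can change shape when its flow properties change, altering the volume probed. A larger volume contains a particle more often, and also contains several more often.

Here that volume depends on the thickness of the lipid stream. It happens that a warm cubic stream breaks off regularly under the pulses, whereas a cold one can extrude wider and gather into lumps, probably because it is stiffer. An equal split would therefore be likely to waste cold time and leave the warm set short.

The longer path can roughly double the hits through the same nozzle. A smaller share will index, probably because of multiple crystals, but indexed frames should still increase. At 18% indexed frames, the warm set needs about 93 minutes; at around 30%, the cold set would need about 56. Since the evidence covers only one protein and lipid, I would film the stream with the beam on, run a short pilot at each temperature, and divide the time in inverse proportion to indexed frames per collected frame.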